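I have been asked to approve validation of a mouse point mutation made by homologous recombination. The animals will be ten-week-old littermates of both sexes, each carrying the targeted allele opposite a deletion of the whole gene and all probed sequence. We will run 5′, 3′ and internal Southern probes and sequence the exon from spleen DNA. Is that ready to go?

These are all local readouts, so I should ask whether one fault could slip past the lot. In ordinary heterozygotes it can. A tandem duplication longer than the fragments may preserve a normal copy, whose band and base are credited to the untargeted chromosome. Perfect blots and a mixed peak then fail to prove replacement.

But our other chromosome has nothing for the probes or exon primers to bind. Every signal must come from the targeted one, so a retained copy would be in plain view.

I'll approve the plan unchanged. We can claim replacement if we see the targeted fragments, no normal band and only the mutant base.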